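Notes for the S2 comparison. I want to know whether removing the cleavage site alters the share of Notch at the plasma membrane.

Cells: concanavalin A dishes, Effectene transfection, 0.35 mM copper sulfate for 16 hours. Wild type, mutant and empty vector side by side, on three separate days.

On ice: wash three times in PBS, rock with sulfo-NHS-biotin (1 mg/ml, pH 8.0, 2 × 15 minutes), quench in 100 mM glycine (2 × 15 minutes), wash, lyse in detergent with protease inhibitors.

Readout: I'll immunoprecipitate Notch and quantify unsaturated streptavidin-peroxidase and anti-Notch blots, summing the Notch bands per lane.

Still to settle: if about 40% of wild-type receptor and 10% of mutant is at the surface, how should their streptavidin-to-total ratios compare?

Streptavidin reports labelled surface Notch, and anti-Notch reports all the Notch recovered. Dividing one by the other corrects for expression and immunoprecipitation yield, while summing bands counts both cleaved and uncleaved receptor. The ratio should be proportional to the surface fraction, although its absolute value depends on labelling efficiency and exposure.

Could leaky cells let internal Notch be labelled? That would raise the mutant most, since more of it is inside. If 2% of the internal pool were labelled, the apparent fractions would be roughly 41% and 12%, still a 3.5-fold difference. Hiding the difference would take extensive damage. The sulfonated reagent does not cross intact membranes, the cells are attached, washed and kept on ice, and glycine quenches the reagent before lysis, so there is no reason to expect that here.

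I'll subtract empty-vector background and normalize to wild type on the same blot for each day. The wild-type streptavidin-to-total ratio should be about four times the mutant's, putting the mutant near 0.25 with wild type set to 1.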